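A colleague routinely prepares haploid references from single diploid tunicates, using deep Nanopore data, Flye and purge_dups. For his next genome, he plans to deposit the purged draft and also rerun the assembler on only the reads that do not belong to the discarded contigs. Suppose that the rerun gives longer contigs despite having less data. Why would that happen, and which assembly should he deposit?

Such a rise is typical of the first rounds in deeply sequenced tunicate genomes of roughly 60 Mb. Repeating the removal eventually leaves no redundant allelic contigs flagged. A purged draft can understate attainable contiguity because its contigs were never rebuilt.

The cause of the rise is unsettled. Losing one haplotype may remove forks from the assembly graph. Alternatively, real repeats or recent duplications may be discarded, making assembly easier. Better scores fit both accounts.

If one purge is insufficient, he should continue. Each round means reviewing purge_dups cutoffs, aligning reads uniquely to all contigs with LAST and last-split, dropping haplotig reads, and assembling anew. Once nothing is flagged, he should select whichever round best reconciles contiguity with low BUSCO duplication while preserving completeness.

No comparison with re-purging and joining exists, and he should keep his re-purged, unjoined draft if it scores as well. Otherwise, he should map every original read, looking for unspanned joins or new double-depth regions. He should fall back to an earlier round if they appear, and deposit his selection if they do not.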